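It's tempting to call a channel permanently inactivated when washing won't bring it back. Human TRPM2, shut down by calcium, stays shut in a standard calcium-free solution. Yet it partly recovers with a stronger calcium-binding agent, probably because the traces in the standard wash were enough to hold it. Leaving something out doesn't ensure that it has stopped acting.

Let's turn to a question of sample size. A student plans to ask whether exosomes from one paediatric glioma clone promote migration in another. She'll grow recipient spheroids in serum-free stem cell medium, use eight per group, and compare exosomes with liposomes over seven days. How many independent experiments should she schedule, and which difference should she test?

Her calculation assumes that the group given nothing experiences nothing. If the input is present anyway, the difference shrinks, and repetition just measures that small difference more precisely. Her liposome wells are the standard wash, with recipient exosomes and the medium's growth factors in place of residual calcium. They probably leave little headroom, so she could become very confident that active exosomes do nothing.

She should size the study around suppression and add-back instead. Because cells continually renew their supply, she needs GW4869 throughout, at a non-toxic dose shown to reduce secretion, perhaps 10–20 µM. That makes four groups: liposomes or 10 µg/mL exosomes, each with inhibitor or matched DMSO. Her primary contrast is exosomes minus liposomes under inhibition. She should pilot all four groups, and set the number of experiments from how much that rescue varies between runs.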